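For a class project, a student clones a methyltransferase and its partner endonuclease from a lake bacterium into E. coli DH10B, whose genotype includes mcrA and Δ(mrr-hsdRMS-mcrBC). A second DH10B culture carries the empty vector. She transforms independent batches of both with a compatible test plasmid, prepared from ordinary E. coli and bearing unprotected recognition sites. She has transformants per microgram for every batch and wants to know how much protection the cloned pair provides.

Question 1. When can a control lacking both genes give a misleading measure of restriction?

It can mislead when the methyltransferase normally keeps a methylation-dependent nuclease silent. The control then expresses that nuclease and destroys methylated incoming plasmid. Each strain has its own barrier, so strong restriction can look weak or absent.

Question 2. Could that happen in her cultures?

No. The host genotype shows that McrA, McrBC and Mrr, the methylation-dependent restriction systems of E. coli K-12, are already disabled or deleted. The absence of the cloned methyltransferase cannot switch them on. Her empty-vector culture is a suitable control, and the usual comparison stands.

Question 3. How should she calculate the protection?

For each pair of batches, she subtracts the log10 efficiency of the strain carrying the system from that of the control. She calculates the mean difference and its t interval, then raises ten to the mean and both limits. This gives fold restriction of this plasmid in DH10B. A narrow interval around one would mean little protection.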